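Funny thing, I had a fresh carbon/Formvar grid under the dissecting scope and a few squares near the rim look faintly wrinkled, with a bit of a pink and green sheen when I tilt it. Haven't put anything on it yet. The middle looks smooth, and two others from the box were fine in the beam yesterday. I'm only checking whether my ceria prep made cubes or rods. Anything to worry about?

No, that sounds like a normal grid. The pink and green sheen is thin film interference, as in a soap bubble, and slight wrinkling near the rim is common. With a smooth middle and two good grids from the same box, I'd go ahead.

Dilute the ceria in water or ethanol until it is barely cloudy, sonicate for about five minutes, and put 3 to 5 µL on the carbon side. Wick off the excess after a minute and let it dry fully. Ceria has plenty of contrast without stain.

Image a few central squares and judge shape from isolated particles or the edges of clumps, since a row of touching cubes can pass for a rod at low magnification.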